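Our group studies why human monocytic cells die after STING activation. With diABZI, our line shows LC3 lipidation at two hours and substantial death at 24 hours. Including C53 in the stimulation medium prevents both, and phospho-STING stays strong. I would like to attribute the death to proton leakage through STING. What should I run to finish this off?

Repeat the rescue with C53 added later. When present from the start, it can trap STING upstream of the Golgi, where phosphorylation still occurs. Your cells might therefore survive simply because STING never travels onward. Evidence comes from few lines and labs disagree, so look for this in yours.

1. Stain STING and Golgin97 at 0, 30, 60, 90 and 120 minutes after diABZI. Find when the Golgi's share of each cell's STING signal peaks, before LC3 puncta emerge.
2. Start fresh cultures on diABZI, introduce C53 at that time, and keep it present. Include each compound alone and your original mixture.
3. Blot at two hours and score death at 24 hours.
4. Verify Golgi entry and exit confocally, and confirm that C53 suppresses lyso-pHluorin brightening.

You can also try adding C53 at two hours, which can still prevent death, although lipidation will already be saturated and will persist. Protection with trafficking intact supports a role for the channel, though other actions of the drug remain possible.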